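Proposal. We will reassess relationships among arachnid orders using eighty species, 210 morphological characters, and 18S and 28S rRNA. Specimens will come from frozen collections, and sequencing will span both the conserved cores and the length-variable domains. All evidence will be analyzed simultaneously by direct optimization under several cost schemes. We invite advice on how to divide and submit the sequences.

Review. Simultaneous analysis here means that one source of characters is still being defined while the other is voting on the outcome. The source that can yield tends to accommodate the one that cannot. Your morphological scores are settled, whereas nucleotide homologies would be negotiable, so submitting whole fragments can tilt the tree toward morphology. A real molecular challenge to the accepted orders could go unseen, and including an equal-cost scheme would not prevent that.

Please commit to fixing homology from secondary structure before searching. Regions that align confidently to templates across all taxa, with stems confirmed by compensatory substitutions, should be prealigned, with equal costs and gaps as a fifth state. Restrict direct optimization to ambiguous regions, one fragment apiece, and keep non-homologous helices in different fragments.

Vary costs only in those ambiguous regions. Weight morphology at one under equal costs, and otherwise by the molecular tree length under that scheme divided by its equal-cost length. Finally, budget for separate molecular and morphological searches, so that readers can see which strong molecular clades are lost on combination.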